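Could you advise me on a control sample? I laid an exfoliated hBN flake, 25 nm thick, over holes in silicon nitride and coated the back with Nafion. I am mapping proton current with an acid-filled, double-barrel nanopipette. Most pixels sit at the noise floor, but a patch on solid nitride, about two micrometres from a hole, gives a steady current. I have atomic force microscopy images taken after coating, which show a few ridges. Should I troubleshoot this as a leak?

Start with the usual checks for leakage and damage, which are the right ones here.

Current over intact substrate can be real transport when the crystal passes protons, as monolayer hBN does. Protons can then cross into the cavity under a wrinkle and follow it to a polymer-backed hole, probably through trapped water. Your flake, however, is 25 nm thick, and about four layers are enough to make proton current undetectable. Protons cannot cross intact crystal to get beneath your ridges, so proceed as you intended.

1. Retract the pipette and confirm that the current returns to the noise floor.
2. Rescan the patch, averaging the last 100 ms of each 500 ms dwell to exclude charging.
3. Compare the current between the barrels on and off the patch to detect unusual wetting.
4. Inspect your images for cracks, a nearby flake edge or Nafion on the top surface.

If the signal persists, set this sample aside and make another. A sound thick control should show no current anywhere on the flake, even over holes.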